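Dear student,

An electrophysiologist who records no current from a light-driven pump naturally assumes that it doesn't pump. Yet even a small tag on its tail can silence it, possibly by getting in the way or impairing delivery to the cell surface.

Parasitologists can be fooled too. Destroying a tagged Toxoplasma kinase may leave gliding unchanged because the tag, probably through its bulk, has already impaired it. Each sees no effect because the label has acted first.

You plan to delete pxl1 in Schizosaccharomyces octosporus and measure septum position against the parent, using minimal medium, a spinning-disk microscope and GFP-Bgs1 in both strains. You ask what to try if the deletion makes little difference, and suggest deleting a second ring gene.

Your comparison also rests entirely on one modified version of a working protein. Bgs1 builds the septum, so changing it could disguise a fault in placement. In its relative S. pombe, the disguise takes a form that my examples wouldn't predict: GFP-Bgs1 partly repairs the ring sliding and septation defects of pxl1Δ. You might therefore dismiss Pxl1 too soon, though in your species I can only suspect it.

Before deleting anything else, make the parent and mutant with untagged Bgs1. Don't settle for a smaller tag. Stain all four strains with Calcofluor, and count septa displaced by more than 10% of cell length. If the fusion is masking the defect, the untagged pair should differ more, and that is the difference to report.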